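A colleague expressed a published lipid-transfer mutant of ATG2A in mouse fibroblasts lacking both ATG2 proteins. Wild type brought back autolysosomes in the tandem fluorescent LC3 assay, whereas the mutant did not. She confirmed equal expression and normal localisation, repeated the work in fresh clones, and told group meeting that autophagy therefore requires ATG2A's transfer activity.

Her conclusion goes beyond her controls. Such mutants may also tether membranes poorly, though the evidence is slim, and a correctly localised protein can still miss its second membrane. More clones cannot distinguish these failures. Unless this mutant's tethering is already established, she should titrate it against purified wild type, measuring fluorescent liposome capture by bead-bound membranes alongside a no-protein control. Intact tethering with lost transfer would support her claim. Until then, she should call the result consistent with a transfer requirement and state that a tethering defect remains possible.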